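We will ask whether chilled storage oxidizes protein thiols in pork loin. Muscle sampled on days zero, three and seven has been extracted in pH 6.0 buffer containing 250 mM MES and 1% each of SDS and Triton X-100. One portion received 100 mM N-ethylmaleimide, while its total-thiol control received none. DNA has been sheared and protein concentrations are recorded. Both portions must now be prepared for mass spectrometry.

All extracts will enter SP3, ethanol-driven capture on carboxylate magnetic beads, without pH adjustment. We will assume roughly 90% binding or better, with or without N-ethylmaleimide. Budgeting from native solubility or repulsion between negative surfaces could overstate losses severalfold, because denatured protein appears to aggregate onto beads regardless.

Each 200 µg aliquot, in 200 µl, will mix for five minutes with 2 mg of beads in 40 µl. We will add 400 µl of absolute ethanol, shake for five minutes and collect for two. Two 80% ethanol washes will precede digestion in 50 mM HEPES, pH 7.7, with trypsin and Lys-C, each at 1:100 by mass.

Evidence for muscle may not extend to stored meat, so we will pilot a day-seven extract. Fractional loss will be calculated as supernatant concentration times volume over input mass, using matrix-matched standards. Values well above 10–20% will trigger checks of assay background, ethanol proportion, bead quantity and shearing before pH is questioned. Peptide recovery will be reported independently, with about half considered acceptable.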